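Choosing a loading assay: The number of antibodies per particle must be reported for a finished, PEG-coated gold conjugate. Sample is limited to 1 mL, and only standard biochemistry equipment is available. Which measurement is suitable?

I'd measure unbound antibody and subtract it from the amount added, provided you kept the coupling supernatant and all washes, including those after PEG coating. Excess thiol-PEG can displace adsorbed antibody, sometimes nearly all of it. This varies between preparations, so check adsorbed conjugates with the gel below. Use an IgG ELISA with your own antibody as the standard, since BSA and thiol-PEG interfere with total protein assays. Include a gold-free tube to correct for losses to plastic.

Divide bound antibody by the particle count, obtained from the plasmon absorbance and the extinction coefficient for your core size. One microgram of IgG is about 4 × 10¹² molecules. Report the result as an estimate, since depletion tends to read high.

If you only have finished conjugate, wash 200 µL, heat the pellet in SDS sample buffer with DTT, and run SDS-PAGE beside antibody standards, PEGylated if you used a PEG linker. Quantify the light chain, which avoids BSA, using silver stain or a Western blot for dilute samples.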